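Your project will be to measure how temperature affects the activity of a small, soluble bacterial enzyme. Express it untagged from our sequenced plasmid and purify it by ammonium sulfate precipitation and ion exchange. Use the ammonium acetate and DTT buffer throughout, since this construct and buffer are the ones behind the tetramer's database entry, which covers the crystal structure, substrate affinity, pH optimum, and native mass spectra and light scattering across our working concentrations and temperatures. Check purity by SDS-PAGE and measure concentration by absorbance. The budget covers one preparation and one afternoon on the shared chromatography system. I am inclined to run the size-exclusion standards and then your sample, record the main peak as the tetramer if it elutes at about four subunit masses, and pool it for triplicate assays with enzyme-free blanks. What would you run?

I could be misled by size exclusion, since elution depends on shape as well as mass, and an elongated smaller species can pass for a tetramer. Here, though, the same construct in the same buffer already has a structure, native mass spectra and light scattering behind it. Those measurements span my concentrations and temperatures, so dissociation on dilution or warming is also unlikely. With a sequenced plasmid and no tag, I see no reason to spend my one afternoon establishing the assembly again.

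Ammonium sulfate carried over from precipitation could weaken binding to the ion exchanger, but ordinary desalting handles that, and the sizing column will remove residual salt before the assays. DTT absorbs at 280 nm as it oxidizes, although reading against the matching column buffer should make that error small. Because every assay comes from one pool, a concentration error would scale the whole curve without moving its optimum. Any background reaction between DTT and the assay reagents should appear in the enzyme-free blanks.

Ammonium acetate needs slightly more thought. It suits native mass spectrometry because it is volatile, but it buffers weakly near neutrality, and ammonium becomes more acidic as it warms. A span of thirty degrees could lower the pH by several tenths of a unit, which the blanks would not correct. The tetramer evidently tolerates these conditions, but its rate might still respond. I am fairly confident of some drift and much less sure that it matters, since a broad pH optimum would absorb it.

I will run the standards and then my sample, record a main peak near four subunit masses as the tetramer, and pool it for the triplicate assays and blanks. My only addition is to check the reaction buffer's pH at each assay temperature and adjust it to a common value with ammonia or acetic acid, which takes no enzyme or column time.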